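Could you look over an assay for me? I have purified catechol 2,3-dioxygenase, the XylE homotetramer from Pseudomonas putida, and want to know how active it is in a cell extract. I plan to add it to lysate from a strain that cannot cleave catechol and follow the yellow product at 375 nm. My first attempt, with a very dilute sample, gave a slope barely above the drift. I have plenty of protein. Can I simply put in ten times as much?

Yes, use more. Extra oxygenase can lower the rate when it depends on separate proteins that the lysate supplies in small amounts, such as a ferredoxin and a coupling protein, probably because it ties them up in incomplete complexes. XylE is a single-component enzyme. Its identical subunits carry their own iron and need only catechol and oxygen, so there are no partners to run short of. Choose the dose that gives a convenient slope.

1. Bring air-saturated 50 mM phosphate buffer, pH 7.5, to 25 °C. Make fresh catechol solution and keep the enzyme on ice.
2. Put the same amount of clarified lysate in each cuvette, with buffer for a final volume of 1 mL.
3. Add ten times your original enzyme dose. Prepare five and twenty times that original dose as well, as the ordinary check on linearity, and run each in triplicate.
4. Include lysate and catechol without enzyme to measure background oxidation.
5. Start with catechol at a final concentration of 0.3 mM, mix promptly and record absorbance at 375 nm for one to two minutes.
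6. Fit the initial straight portion and subtract the background slope. Aim for roughly 0.05 to 0.3 absorbance units per minute. Raise the dose again if the slope is still too shallow, or dilute if the trace bends before you can fit it.
7. Calculate the rate in µmol/min as corrected slope × volume in mL / (extinction coefficient in mM⁻¹ cm⁻¹ × path length in cm). Use a coefficient for your pH, because the product's absorbance depends on it.
8. Divide by the milligrams of purified enzyme added.

Report the mean specific activity across the doses that respond proportionally, together with the pH, temperature and lysate concentration.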